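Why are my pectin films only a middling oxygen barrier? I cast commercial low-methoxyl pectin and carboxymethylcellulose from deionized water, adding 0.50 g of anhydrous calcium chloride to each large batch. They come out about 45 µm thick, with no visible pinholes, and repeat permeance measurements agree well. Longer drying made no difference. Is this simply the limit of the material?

Try 0.84 g of anhydrous calcium propionate instead, which delivers equal moles of calcium. Equimolar acetate also works. Chloride drops your solution to roughly pH 3.5, pectin's pKa, where half the carboxyl groups lack the charge needed to bind calcium. These mildly basic salts move it to 4.4–4.8 and generally lower oxygen permeance, most likely because more bridges form. Not every lab sees the gain, so cast several films with each salt, test them at your service humidity, and compare permeance multiplied by thickness.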